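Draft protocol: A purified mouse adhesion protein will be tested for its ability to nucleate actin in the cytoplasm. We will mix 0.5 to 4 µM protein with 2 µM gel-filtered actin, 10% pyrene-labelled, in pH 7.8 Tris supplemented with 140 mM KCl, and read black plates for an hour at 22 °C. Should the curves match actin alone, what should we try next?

Comments: This buffer is a hybrid, with salt taken from the animal and everything else from the bench. A reaction may tolerate one hostile feature of its home only because others offset it. Salt weakens electrostatic contacts, whereas warmth and lower pH help actin assemble, so a flat result might make you abandon a real nucleator.

Activated talin and vinculin give just this false negative. They stop nucleating by 75 mM KCl in cool, pH 7.8 buffer, but work well in 100 mM at 37 °C and pH 7.0, probably because more nuclei form for them to stabilise. Your protein may not recover likewise, but check before redesigning it.

1. Set 100 mM KCl, 37 °C and pH 7.0 together, preferably with MOPS adjusted warm.
2. Pilot actin alone, lowering its concentration if the lag is too short to measure, and repeat the titration.
3. Test also at 25 mM KCl, pH 7.8 and 20 °C. Stimulation there would show that the preparation is active. If both conditions are negative, examine its quality and activation.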